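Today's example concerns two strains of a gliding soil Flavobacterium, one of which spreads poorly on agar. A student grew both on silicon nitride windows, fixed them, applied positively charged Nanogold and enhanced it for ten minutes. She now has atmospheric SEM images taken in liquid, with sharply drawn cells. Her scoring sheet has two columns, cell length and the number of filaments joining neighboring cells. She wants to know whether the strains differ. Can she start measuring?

Yes, she can. Before accepting any stain, ask whether it shows the objects you intend to score.

Enhanced gold falls short when those objects are released outer membrane vesicles. They can stay faint beside beautifully outlined cells, probably because a surface label puts too little metal on something so small. To count them, you would follow the gold with a membrane counterstain of osmium, thiocarbohydrazide, more osmium, uranyl acetate and lead.

Now look at her two columns. Length comes from the cell outline, and the other column records filaments. Gold alone shows both well, so an overnight heavy metal treatment would add nothing she needs.

She should use the images she has. She calibrates against the scale bar, hides the strain names, measures each fully visible cell from pole to pole, and counts connecting filaments by one consistent rule. Then she averages within each independent culture and compares the strains. Her conclusions will describe cells within roughly 2–3 µm of the film, since that is how far this microscope sees.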